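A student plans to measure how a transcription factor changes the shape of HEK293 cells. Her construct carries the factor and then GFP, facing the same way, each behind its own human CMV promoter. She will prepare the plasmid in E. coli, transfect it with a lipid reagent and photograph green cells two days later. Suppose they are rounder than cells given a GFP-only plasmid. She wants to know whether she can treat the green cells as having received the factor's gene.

Images like these arise when cells take up plasmid copies made in bacteria and transcribe the cassettes on them. Green fluorescence marks cells that received the DNA, so it reports delivery of the neighbouring gene as long as the two stay together.

**1. When can a downstream marker lose its neighbour?**

This can happen during growth of an adenoviral vector with related CMV promoters in tandem. The gene between the promoters can disappear from nearly the whole stock within a few passages.

**2. Does this student's DNA go through that process?**

No. It is copied as a plasmid in E. coli and goes straight into the cells being photographed. Duplicate human CMV promoters propagate stably in E. coli. Although HEK293 cells are often used to grow adenoviral vectors, no virus is grown here.

**3. What should she do?**

She should keep both promoters, verify the plasmid preparation as she would any other, and transfect matched amounts of test and control DNA. She can then score green cells as recipients of both genes and compare their shapes as planned.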